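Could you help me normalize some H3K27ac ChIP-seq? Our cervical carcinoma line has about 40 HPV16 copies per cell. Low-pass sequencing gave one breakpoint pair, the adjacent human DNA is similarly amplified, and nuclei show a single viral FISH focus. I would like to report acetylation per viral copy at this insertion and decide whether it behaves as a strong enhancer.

First establish how many of those copies are at the insertion. A virus-only tandem array could coexist with your virus-host repeats despite all three observations. Its two host junctions are easily missed, its focus may be faint or merged, and depth agreement is approximate.

Using the ChIP passage, probe a Southern blot for HPV16. Check for episomes with a noncutting enzyme, then use a single cutter. Head-to-tail copies give a 7.9 kb band, while alternating repeats give the junction bands your breakpoints predict. The alternating array holds roughly 40 × junction signal / total signal.

Check that number by fiber-FISH with distinct viral and flanking colors and a DNA counterstain. Score about a hundred virus-positive fibers, including those lacking flank, and size the alternating array from its highest counts.

If both arrangements appear, do not simply divide all viral reads by the corrected count, because that credits this site with signal from elsewhere. Viral ChIP/input averages every array, and silent copies dilute it. Base the enhancer claim on junction-spanning fragments and flanking DNA.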